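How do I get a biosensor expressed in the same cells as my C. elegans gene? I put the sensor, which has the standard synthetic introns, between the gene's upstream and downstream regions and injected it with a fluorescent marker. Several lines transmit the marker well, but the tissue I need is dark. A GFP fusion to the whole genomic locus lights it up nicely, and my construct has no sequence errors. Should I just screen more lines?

Most people would screen more lines, but that cannot recover regulatory DNA absent from the mix. Your working reporter contains native introns, which may carry tissue-specific elements. For instance, the glb-12 flanks need that gene's own introns to express in the somatic gonad, and synthetic introns are no replacement.

You can try adding yours back without rebuilding anything. Amplify all of them from genomic DNA as short PCR products, letting neighbors share a product. For glb-12, that means intron 1, introns 2 plus 3, and intron 4. Purify them and co-inject each at 2–6 ng/µL with your sensor at 50 ng/µL and a marker such as myo-2p::mCherry at 2.5 ng/µL. They presumably end up in the same array.

The evidence comes from linear constructs using one gene's flanks, so test it on yours. Examine the target tissue in at least ten worms from several lines, alongside your current lines and the genomic fusion. If a circular plasmid stays dim, switch to a linear cassette or clone the introns in.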